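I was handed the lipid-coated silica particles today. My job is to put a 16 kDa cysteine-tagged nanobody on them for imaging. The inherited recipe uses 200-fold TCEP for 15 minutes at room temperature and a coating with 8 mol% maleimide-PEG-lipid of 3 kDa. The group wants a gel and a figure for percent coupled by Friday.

A quick percentage would count triply anchored protein as success. This much TCEP may open the buried disulfide, and a silica core won't stop the coating from catching those thiols. I'll calculate (band mass − 16) / 3, so 19 kDa suggests one anchor and 25 kDa three.

Alongside the old recipe, I'll try 5 minutes of reduction, prompt desalting, and 4% maleimide-lipid balanced with 4% methoxy-PEG-lipid. I want mostly 19 kDa and little free protein before cleanup. Those settings come from one nanobody on liposomes, so my own comparison has to decide.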